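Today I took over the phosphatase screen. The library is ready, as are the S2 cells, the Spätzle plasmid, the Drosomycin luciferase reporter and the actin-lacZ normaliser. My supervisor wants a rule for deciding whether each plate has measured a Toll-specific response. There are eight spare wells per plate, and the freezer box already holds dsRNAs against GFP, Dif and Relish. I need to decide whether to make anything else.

It is tempting to demand that Dif knockdown kill the signal and Relish knockdown spare it, but that rule could fail every good plate. With Spätzle in S2 cells, this promoter depends on Dorsal and Relish, and much less on Dif. Needing Relish doesn't mean that the signal came through Imd. I have to ask that question higher up.

So I'll make MyD88 and Imd dsRNAs. My eight wells will be duplicates of uninduced GFP, induced GFP, induced MyD88 and induced Imd. After about 48 hours I'll divide luciferase by β-galactosidase, then scale the ratios so that induced GFP equals 100. A plate passes if MyD88 sits near the uninduced value and Imd retains most of the induction.

An unchanged Imd well means nothing if the dsRNA is dead. I'll check that it suppresses an Attacin A reporter given four hours of heat-killed E. coli.

Since other groups' experience is mixed, I won't fix cutoffs until I've run a pilot on our cells with MyD88, Dorsal, Dif, Relish, PGRP-LC, Imd, Tab2 and Kenny. If the last four also lower the Spätzle response, I'll look for stray Imd stimulation.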